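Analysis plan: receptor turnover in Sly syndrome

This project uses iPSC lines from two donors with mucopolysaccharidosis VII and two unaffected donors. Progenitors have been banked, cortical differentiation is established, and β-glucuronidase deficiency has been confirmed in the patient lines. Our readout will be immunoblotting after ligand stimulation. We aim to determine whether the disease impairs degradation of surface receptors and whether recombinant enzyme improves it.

**Endpoints.** EGFR and the lipid-raft coxsackievirus and adenovirus receptor (CAR) will be joint primary endpoints in neurons. Diseased neurons can degrade EGFR normally while carrying an enzyme-correctable CAR defect that progenitors lack. Relying on EGFR or progenitors could therefore answer both questions wrongly.

**Sampling.** Separate wells will receive EGF or recombinant canine adenovirus type 2 fiber knob (200 ng/mL, 15 minutes, 4°C), followed by ligand-free medium at 37°C. Provisional harvests are 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR. We will finalize conditions once control neurons show clear loss.

**Analysis.** Percent remaining will equal 100 × (receptor/actin at harvest) ÷ (receptor/actin at baseline). For each receptor, we will compare patient with control and treated with untreated, across independent differentiations. Receptors will never be pooled. Progenitors will be analyzed separately.

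**Interpretation.** Persistence of only one receptor will be reported as a cargo-selective endolysosomal defect, and rescue will be judged on that receptor. Prior evidence is sparse and the role of entry route unproven, so surface labeling and LAMP1 staining will help locate any block.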